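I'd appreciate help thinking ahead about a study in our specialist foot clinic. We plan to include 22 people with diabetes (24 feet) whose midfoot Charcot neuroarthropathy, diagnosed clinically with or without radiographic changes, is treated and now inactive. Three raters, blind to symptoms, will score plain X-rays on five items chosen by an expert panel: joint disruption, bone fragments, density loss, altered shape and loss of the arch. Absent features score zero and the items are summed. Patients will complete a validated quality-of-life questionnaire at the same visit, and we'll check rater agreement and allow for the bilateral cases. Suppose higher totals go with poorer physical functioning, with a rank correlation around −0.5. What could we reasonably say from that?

Because you include feet diagnosed without radiographic changes, some may score zero despite differing symptoms. That floor would matter if most feet were tied there, but treated midfoot Charcot in a specialist clinic commonly leaves visible changes. Ties also generally weaken a correlation, so they wouldn't explain away −0.5. Showing the score distribution will tell readers how much of the range you covered.

Your high and low scorers may also differ in neuropathy, ulcers, weight or kidney disease. Blinding stops symptoms influencing the scores, but those differences won't cancel, since they can accompany deformity and independently limit activity. They could plausibly contribute part of the association, which limits a causal claim while leaving the association itself intact. Restricting the study to inactive disease removes much of the variation from acute swelling and casting.

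You could reasonably say that greater residual radiographic damage is moderately associated with poorer reported physical functioning, giving preliminary support to the scale's construct validity, provided the raters agree. With 22 people, a rough 95% interval is −0.1 to −0.8, so the strength is uncertain. It wouldn't yet show that the score predicts an individual's course or that correcting deformity improves function.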